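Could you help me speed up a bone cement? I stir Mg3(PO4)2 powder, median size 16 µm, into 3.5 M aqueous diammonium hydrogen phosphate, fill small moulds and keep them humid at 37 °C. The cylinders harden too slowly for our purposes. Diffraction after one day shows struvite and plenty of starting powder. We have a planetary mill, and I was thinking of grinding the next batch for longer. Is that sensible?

Yes, go ahead and grind it. More surface should speed dissolution and setting.

Milling can backfire in water-free glycerol pastes, which must take up water from their surroundings. There, fines appear to hinder its entry, so the monohydrate dittmarite forms in place of the hexahydrate struvite. Your salt is dissolved in water, which surrounds the grains from the moment you mix, so that obstacle is absent.

1. Keep some 16 µm powder as a reference, and mill portions to about 8 and 4 µm. Confirm the sizes by laser diffraction in isopropanol.
2. Mix each in triplicate, holding the solution, temperature and powder-to-liquid ratio constant.
3. Measure working time and needle setting time, and watch for heating, since faster cements release their heat sooner.
4. After one day, quantify the products and leftover powder by Rietveld refinement, and test compressive strength.

Choose the size that hardens soon enough while still leaving time to fill the moulds. Some residual powder is normal, because the amount of mixing solution also limits how much can react.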